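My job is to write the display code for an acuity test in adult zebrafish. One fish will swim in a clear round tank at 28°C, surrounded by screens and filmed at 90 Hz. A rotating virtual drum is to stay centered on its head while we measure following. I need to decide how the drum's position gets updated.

The thing I'm compensating for can perceive the compensation. If an update alarms it, its escape demands a further update, and I could end up with a chase that feeds itself.

Relocating the drum enlarges the stripes on one side. Done quickly, this can send mice into repeated jerks, probably by mimicking an approaching threat. Zebrafish flee looming shapes, so I suspect the same risk, though I can't assume it. Darting would displace following, and I might underestimate acuity.

I'll make the drum trail the fish on purpose, leaving its rotation unfiltered. I'll first average position over 60 frames, about 0.7 seconds, a duration taken from mice. Fish travel farther, so I must also check the fractional spatial frequency error, roughly offset divided by screen distance. With live fish, I'll log both positions, look for alternating shifts and darts, and lengthen the average until any such bouts end before fixing it for all groups.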